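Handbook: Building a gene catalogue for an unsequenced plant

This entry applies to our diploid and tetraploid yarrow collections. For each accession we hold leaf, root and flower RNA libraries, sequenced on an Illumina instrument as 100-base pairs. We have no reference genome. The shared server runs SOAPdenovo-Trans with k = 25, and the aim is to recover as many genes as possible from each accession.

1. Confirm the assembler first, because it determines the trimming. Prefer Trinity or Trans-ABySS, where light trimming slightly improves completeness. With SOAPdenovo-Trans at k = 25, light trimming can halve recovery of conserved BUSCO genes, probably because leftover errors or adapters disrupt its graph.

2. Run Rcorrector on the raw reads, since correction generally adds genes. Keep the originals for variant analysis, as it may erase differences between the tetraploid's gene copies.

3. For SOAPdenovo-Trans, run Trimmomatic with adapter clipping, then `SLIDINGWINDOW:4:15 MINLEN:30`. This is the crucial cleaning step, and correction cannot replace it. Hold these settings even if nearly a quarter of the reads go.

4. Also try k = 21 and multiple k-mers alongside Trinity. With strictly filtered reads, these can equal or beat its completeness, though multiple k-mers may cost contiguity and accuracy.

5. Assemble one accession under both light and strict trimming, because Q15 is not a proven optimum. Choose by BUSCO recovery, complete open reading frames and the fraction of reads mapping back.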